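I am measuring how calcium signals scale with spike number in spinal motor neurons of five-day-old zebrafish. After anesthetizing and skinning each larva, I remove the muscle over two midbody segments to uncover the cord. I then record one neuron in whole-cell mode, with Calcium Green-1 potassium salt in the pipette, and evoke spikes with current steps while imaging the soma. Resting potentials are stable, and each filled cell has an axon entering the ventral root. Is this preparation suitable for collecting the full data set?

Rejecting these recordings because muscle was removed would throw away usable data. That concern applies when an AM dye is added to the bath to label motor neurons selectively. There, you remove only the skin and soak intact muscle for an hour, since uptake is thought to depend on peripheral axons, and opening the cord might let interneurons load too.

Your indicator is a membrane-impermeant salt delivered through the pipette. It fills the cell you patch and needs no uptake from muscle. You identify that cell by its axon, and you have to clear the overlying muscle to reach it at all.

Carry on with your usual dissection. Allow the fluorescence to level off after break-in, and monitor resting potential and access resistance throughout. Deliver known numbers of spikes, leaving time for the signal to recover between trials. Subtract background, take F0 from the frames before each stimulus, and plot (F − F0)/F0 against spike count for each cell. Keep the pipette dye concentration constant, because the indicator itself buffers calcium.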